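# Keeping rats warm after isoflurane surgery

Rats kept warm during isoflurane surgery can still cool by 2–3°C within about an hour of waking in unwarmed cages at about 21°C, even when given only vehicle. If you rely on the surgical heating pad and first check temperature at two hours, you can miss the lowest point. Because cooling protects the brain, this can confound a neuroprotection study.

The likely explanation is that anesthesia leaves temperature regulation impaired after waking, although surgery or the injection may contribute. Whatever the cause, a pad protects an animal only while it lies there, and small animals lose heat quickly in a cool room.

The dip is known in adult male spontaneously hypertensive rats without stroke, after an hour of anesthesia, abdominal surgery and an intraperitoneal injection. Its depth and timing may differ with room temperature or anesthetic regimen. Whether stroke changes it isn't established, so don't count on stroke fever to offset it. Rats given warmed recovery after a 90-minute filament occlusion can stay near normal temperature, although other filaments, strains or longer occlusions can produce fever.

For similar rodent surgery, provide a warm zone by default.

1. Maintain body temperature during surgery as usual.
2. On waking, house each rat individually in a cage placed half over a 37°C heat mat for six hours. This keeps rats warmer than unheated recovery does and lets them move off the heat. It costs mat space and a cage per animal.
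3. Measure core temperature from waking, and record air temperature beside the cages. One workable method is an implanted logger reading every five minutes for 24 hours, though it requires implant surgery.
4. Check absolute temperatures as well as group differences. Matching drug and vehicle curves argue against a large drug effect on temperature, but both groups may be hypothermic.

To check your setup, measure four to six rats, including stroke animals if relevant, at waking and at 20, 45, 60, 90 and 120 minutes. If any fall below about 36°C, add or adjust warming and repeat. Above about 38.5°C, reduce heating and look for fever. Recheck with each new drug, strain or room.

Spot rectal readings are reasonable for group averages at 2, 6 and 24 hours in warmed rats. Warming during surgery alone is enough in terminal experiments where the rat stays on the feedback pad until tissue collection. If the rat will wake, warm half its cage unless your own measurements over the first two hours show that it stays near 37–38°C without help.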